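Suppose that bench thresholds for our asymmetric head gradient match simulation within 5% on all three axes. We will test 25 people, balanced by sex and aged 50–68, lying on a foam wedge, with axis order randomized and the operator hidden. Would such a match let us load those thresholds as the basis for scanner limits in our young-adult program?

Cueing is the obvious worry with reported sensations, but your randomization and hidden operator address it. What remains is that both estimates come from outside the conditions of use. Two methods can agree closely while neither represents the eventual subjects or their placement.

Your volunteers' ages push thresholds upward, and the wedge probably permits footward errors that do likewise. You could certify settings that stimulate young adults, believing them doubly confirmed.

The match wouldn't justify that, least of all for left-right, which stimulates the face. Its threshold can drop much further in the scanner than those of the other axes. It also has the steepest dependence on age and position, near 20 mT/m per centimeter footward, though coils may differ. Don't assume that a 20% margin covers it. Measure it first in the scanner, with 20–30 young adults at deepest insertion in the actual RF coil. Confirm glabella offset on localizers, test several rise times, and set limits from those data.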